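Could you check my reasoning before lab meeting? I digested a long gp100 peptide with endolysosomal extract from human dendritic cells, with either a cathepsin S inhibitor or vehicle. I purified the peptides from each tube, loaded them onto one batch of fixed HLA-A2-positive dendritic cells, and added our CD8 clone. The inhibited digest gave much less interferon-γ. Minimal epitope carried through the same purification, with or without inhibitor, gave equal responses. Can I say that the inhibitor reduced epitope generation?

A hasty answer would call this result uninterpretable and send you off to repeat a sound experiment. That worry belongs to assays in which living presenting cells receive a drug. Chloroquine, for instance, can lower their surface HLA-A2 while a saturating dose of minimal epitope still gives a normal response. Those assays need direct MHC-I staining.

Your inhibitor acted in a tube, and every digest went onto the same batch of fixed cells. Both arms therefore had the same supply of HLA-A2, and the usual reading holds.

1. Subtract the interferon-γ background from cocultures with unloaded fixed cells.
2. Divide the inhibited response by the vehicle response for each independent digest.
3. Calculate the same ratio for the minimal-epitope control.
4. Report both ratios with their uncertainty, counting separate digests as replicates.

You can say that the inhibitor reduced the generation of stimulatory peptide by the extract, consistent with a role for cathepsin S. Keep that claim to the extract, since intact cells may send the antigen along another route.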